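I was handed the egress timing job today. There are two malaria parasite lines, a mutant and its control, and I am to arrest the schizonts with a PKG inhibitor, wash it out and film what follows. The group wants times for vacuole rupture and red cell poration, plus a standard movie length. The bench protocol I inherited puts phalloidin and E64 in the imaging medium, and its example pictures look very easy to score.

First, I will drop E64 from every dish used for timing or choosing the movie length. Besides blocking the final burst, it can make vacuole rupture and poration take roughly twice as long. Treating both lines alike may still hide a difference, because the mutation could act through E64's target. I will set the window from an E64-free pilot running about 30 minutes from washout, with host rupture as the upper bound for unresolved poration. Labs disagree about the delay, so I will check vacuole rupture times in a separate E64 arm.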